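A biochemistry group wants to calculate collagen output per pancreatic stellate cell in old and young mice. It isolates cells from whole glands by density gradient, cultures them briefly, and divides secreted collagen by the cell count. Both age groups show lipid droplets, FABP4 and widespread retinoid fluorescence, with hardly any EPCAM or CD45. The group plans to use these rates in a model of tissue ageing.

Count mesothelial cells and fibroblasts separately before assigning this output to stellate cells. The reason follows from how the sample forms.

Digestion releases both populations, and the gradient can collect them together. Ignoring minor populations and interactions, a mesothelial fraction m gives

measured output = (1 − m)S + mM,

where S and M are the stellate and mesothelial outputs per cell. A change in m can therefore mimic an age effect.

Purity stains follow the same equation. When both populations score alike, as they can on all five checks used here, m cancels out. It could be about one-third unnoticed, although evidence is sparse and each preparation needs measuring.

Only markers that differ can reveal m. On the assay day, co-stain for mesothelial GPM6A and fibroblast SCA1, and calculate m as GPM6A-positive cells divided by all nucleated cells. Confirm with Msln and Upk1b versus Dpt by qPCR.

If m is appreciable, sort retinoid-positive, SCA1-positive cells, excluding F4/80, CD31 and CD45. Retest, provisionally aiming for at least 90% SCA1-positive and under 5% GPM6A-positive cells, and check Acta2 for activation caused by sorting.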